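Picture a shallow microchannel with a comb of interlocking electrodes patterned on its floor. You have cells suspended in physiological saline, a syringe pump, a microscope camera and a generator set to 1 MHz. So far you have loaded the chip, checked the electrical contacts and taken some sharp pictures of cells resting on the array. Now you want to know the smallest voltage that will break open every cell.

Make that measurement with the pump running. If you turn up the voltage on resting cells, negative dielectrophoresis pushes them from the strong field at the electrode edges to the weak field over the centres. There they can survive voltages that destroy flowing cells, which must cross edge after edge. You could get an inflated threshold, or none. The evidence for this is qualitative, so watch where your own resting cells go.

Start near 1–2 mm/s, taking speed as flow rate divided by channel cross-section. Confirm that intact cells exit with the power off. Then apply your highest voltage, wait several transit times, and compare the two ends. Lysis is complete when cells keep entering, none leave, and none pile up between. Switch off, see them return, and let the chip cool. Descend in steps of about 1 V until survivors appear, and verify the last successful setting by counting effluent cells.

Repeat at other speeds, because faster flow needs more voltage, and quote each threshold with its speed and geometry. Heat also ruptures cells, so keep runs brief and discard any whose outlet approaches 50 °C.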